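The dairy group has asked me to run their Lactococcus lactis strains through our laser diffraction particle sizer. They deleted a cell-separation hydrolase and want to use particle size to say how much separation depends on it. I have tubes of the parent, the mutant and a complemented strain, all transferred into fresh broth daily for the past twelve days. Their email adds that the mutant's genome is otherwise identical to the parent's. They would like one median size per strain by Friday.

These tubes can only tell me about the mutant after twelve transfers. Separation defects can ease considerably within about five, even when the genome looks unchanged. That knowledge is qualitative and comes from an amidase in another species, so I need to test it here.

My first request will be for several independent mutants frozen at isolation. Failing that, they should remake them, keep the small or sticky colonies, and freeze and examine them straight from plates, since broth may lose the worst affected. We'll log construction passages, transfer mutants and parent twelve times, and bank intermediates. Then I'll size early and late stocks in one session after minimal regrowth.

A median could hide the disappearance of the longest chains, and my instrument's stirrer may break them. I'll keep whole distributions and check chains and clumps on gently prepared slides, scoring growth separately. The complemented strain can confirm the cause, but not the original severity.

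If the stages differ, both go in the report with passage numbers, and the earliest is our best estimate. Anything I send on Friday will say that the strain was passaged and its initial defect may have been larger.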